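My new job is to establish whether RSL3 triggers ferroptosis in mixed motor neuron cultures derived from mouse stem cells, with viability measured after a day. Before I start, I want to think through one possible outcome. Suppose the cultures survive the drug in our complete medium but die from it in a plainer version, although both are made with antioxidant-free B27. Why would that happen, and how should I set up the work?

The ingredient I'd look for is β-mercaptoethanol (BME). It protects these cultures against RSL3, and antioxidant-free B27 does not remove that protection. Survival in complete medium therefore wouldn't entitle me to call the cells resistant. I could easily have missed it, because I associate BME with cysteine supply, whereas RSL3 acts downstream, directly on GPX4.

How it protects is unsettled. It might scavenge radicals, but that idea hasn't been tested. It might instead inactivate RSL3, or work through cysteine after all. In that last case, withdrawal could leave my cells short of cysteine and abnormally vulnerable, so I won't present a BME-free value as their normal sensitivity.

Because the outcome isn't the same in every lab, I need my own comparison.

1. I'll grow and differentiate one batch with BME, then divide it between treatment media that differ only in BME, both with antioxidant-free B27.
2. In each medium I'll dilute RSL3 twofold from 2 µM until I pass 1 nM. Without BME, I should expect to lose about half the viability near 10 nM.
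3. I'll exchange the entire well volume, since a one-to-one addition would only halve the BME.
4. Each medium will have separate vehicle wells, cell-free blanks and RSL3 plus 1 µM ferrostatin-1 wells.
5. At 24 hours I'll subtract the blanks and normalize each curve to its own vehicle.

This will tell me whether BME matters, without choosing among the explanations. Damage from withdrawal alone goes into my report beside both curves. No killing in either medium sends me looking for residual antioxidants and testing the stock on sensitive cells. If the killing curves overlap, I'll stay with complete medium. If BME protects and ferrostatin-1 rescues the cells lacking it, I'll drop BME for the treatment day.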